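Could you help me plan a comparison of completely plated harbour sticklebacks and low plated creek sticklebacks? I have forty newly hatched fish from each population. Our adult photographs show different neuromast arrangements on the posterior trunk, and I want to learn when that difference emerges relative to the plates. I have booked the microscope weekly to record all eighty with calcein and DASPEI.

Your images will arise from two different processes. Calcein binds calcified tissue, while DASPEI is taken up by living cells in neuromasts, so a neuromast is counted only if it labels that day. Weekly calcein works for roughly two months, but DASPEI reportedly becomes unreliable on reuse in the same stickleback. Missed labelling could make harbour fish resemble creek fish for too long, or pass for the normal disappearance of a plate's first neuromast.

Allow each fish at most one DASPEI bath.

1. Within each population, choose eight fish for tracking plates. Use the other thirty-two in weekly batches of four.
2. Separate the tracked fish into individual tanks a week after hatching. Stain weekly with calcein only, at 0.2% for 10 minutes, then wash twice and photograph lightly anaesthetised.
3. Treat each fresh batch with calcein, wait one or two days, and apply 0.025% DASPEI for 15 minutes. Rinse, photograph and retire the batch. Try your FITC and Texas Red filters beforehand.
4. Let the tracked fish guide sampling from hatchlings to each population's final plate number. Record lengths, but rank fish within populations by plate count, because size at onset differs.
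5. Mark segments as plated if even a sliver has calcified. Classify neuromasts as missing, solely midline or off-midline. Use the plate ridge or adjacent neuromasts as your reference, since the line rises above the horizontal myoseptum near the pectoral fin.
6. Tabulate plates against neuromast class for each population. Harbour fish should show calcification around an initial neuromast, then additions above and below. Creek fish should generally keep posterior neuromasts on the midline.

This reconstructs the order across fish without showing causation. The restaining concern is anecdotal, and findings differ among labs. Test it on surplus fish by comparing restained animals with stage-matched, newly stained siblings through the entire schedule.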